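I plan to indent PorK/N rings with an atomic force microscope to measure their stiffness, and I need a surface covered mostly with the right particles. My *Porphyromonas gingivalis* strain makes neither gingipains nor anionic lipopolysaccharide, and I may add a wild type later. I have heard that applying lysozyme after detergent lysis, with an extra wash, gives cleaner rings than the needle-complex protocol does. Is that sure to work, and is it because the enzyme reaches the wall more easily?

Yes, in that mutant background it makes PorK/N dominate its gradient fraction, whereas the needle-complex protocol leaves mostly OmpA-like proteins. Better access is only one possible explanation. The warm wash might be responsible, so keep the entire sequence.

Lyse on ice for 45 min in buffer containing 1% dodecyl maltoside (DDM), clarify at 10,000 × g for 25 min, and spin the supernatant at 142,000 × g for 40 min. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Give it 15 min at 37 °C with 0.5 mg/mL lysozyme, repeat the high-speed spin, and run your CsCl gradient.

Late digestion also recovers rings from a wild type, with the detergent LDAO replacing DDM. Whether it improves purity there is still open, so compare small preparations by mass spectrometry when you get to that strain.

Expect some aggregates, and expect paired rings in DDM, which may be an artefact. Start with the mutant, image before indenting, and report stiffness for isolated pairs, described as such.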